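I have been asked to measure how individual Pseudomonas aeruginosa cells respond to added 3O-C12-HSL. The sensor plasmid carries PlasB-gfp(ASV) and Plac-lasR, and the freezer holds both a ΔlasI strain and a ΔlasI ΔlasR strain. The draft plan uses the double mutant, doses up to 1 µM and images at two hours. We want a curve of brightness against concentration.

The double mutant's only receptor source is Plac-lasR, which can supply no detectable activity in this species. I will use ΔlasI with chromosomal lasR unless complementation is demonstrated. Two hours also looks short. GFP(ASV) can have a half-life near six hours here, rising slowly and resetting more slowly, so I will image for at least six. Since 1 µM may not saturate, I will pilot log-spaced doses from 1 nM to at least 10 µM, confirm a plateau, then sample densely around the midpoint. Labs report mixed results, so I will check both hosts and the timing myself.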